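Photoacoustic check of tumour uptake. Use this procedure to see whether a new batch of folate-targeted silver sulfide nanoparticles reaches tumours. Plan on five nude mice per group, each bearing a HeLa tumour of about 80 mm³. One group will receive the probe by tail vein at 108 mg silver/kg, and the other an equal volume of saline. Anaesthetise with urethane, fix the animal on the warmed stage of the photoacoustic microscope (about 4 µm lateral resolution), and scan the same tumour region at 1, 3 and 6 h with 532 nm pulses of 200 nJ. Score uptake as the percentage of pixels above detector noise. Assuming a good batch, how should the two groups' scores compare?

Photoacoustic signal comes from anything that absorbs the pulse, so the first question is what else in a tumour absorbs at 532 nm. Haemoglobin does so very strongly. Indeed, 200 nJ pulses focused to a few micrometres are suitable for imaging individual capillaries without any contrast agent. Saline-treated tumours will therefore show a bright vascular network at every time point.

Sharing this background between groups does not rescue the score. Probe in or overlying vessels adds signal to pixels that already count as positive. Particles that leak into the tissue may add some pixels, but that increment must compete with differences in vascularity among only five mice per group. To measure uptake, move to a near-infrared wavelength such as 744 nm, where blood absorbs roughly a hundred times less, and compare signal amplitude with each tumour's pre-injection scan.

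As written, both groups should give substantial, probably overlapping scores that mainly reflect blood vessels, and even a good batch may look no better than saline.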